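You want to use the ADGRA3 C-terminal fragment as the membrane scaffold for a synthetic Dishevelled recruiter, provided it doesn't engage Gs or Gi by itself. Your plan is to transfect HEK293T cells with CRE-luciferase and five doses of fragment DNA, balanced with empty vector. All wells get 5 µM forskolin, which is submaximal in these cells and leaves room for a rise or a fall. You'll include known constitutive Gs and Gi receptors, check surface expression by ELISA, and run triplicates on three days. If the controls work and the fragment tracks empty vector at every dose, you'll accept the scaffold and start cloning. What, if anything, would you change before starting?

The fragment passes if nothing happens, so I need to know what could leave luciferase unchanged. The light reflects CREB-driven transcription accumulated over hours, which mostly follows the net balance of cAMP production and breakdown. It doesn't report Gs and Gi separately.

A fragment that never reaches the membrane would look silent, but the surface ELISA covers that. A saturated reporter would too, but the forskolin is submaximal and the control receptors will show whether it can move both ways. Balanced DNA and three independent days make it unlikely that transfection variation would erase a real effect. Calcium or ERK signaling could also reach CREB, though that would more probably cause a rejection than a false pass.

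The case I can't dismiss is coupling to both Gs and Gi. Adhesion receptors can engage several G protein families, and removing the N-terminal region can expose their tethered agonist. With forskolin in every well, a modest push from Gs and a modest pull from Gi could sum to something indistinguishable from empty vector. Five doses help less than I'd like, because both activities would grow together with expression. Each control receptor pushes in just one direction, so both would work perfectly while this went unnoticed.

Leaving out forskolin would favor detection of Gs, but Gi would still be there to oppose it. Pertussis toxin removes that opposition directly. If the two were canceling, the fragment should then rise above empty vector in a dose-dependent way, while a silent fragment should stay flat.

I would keep the design and run the same titration with and without overnight pertussis toxin at about 100 ng/mL, added before the fragment accumulates. Each arm gets compared with its own empty vector, and the toxin must abolish suppression by the Gi control. I'd start cloning only if the surface-expressed fragment is flat in both arms. Cancellation is only a risk, but I'm fairly confident this addition closes the main route to accepting the wrong scaffold.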